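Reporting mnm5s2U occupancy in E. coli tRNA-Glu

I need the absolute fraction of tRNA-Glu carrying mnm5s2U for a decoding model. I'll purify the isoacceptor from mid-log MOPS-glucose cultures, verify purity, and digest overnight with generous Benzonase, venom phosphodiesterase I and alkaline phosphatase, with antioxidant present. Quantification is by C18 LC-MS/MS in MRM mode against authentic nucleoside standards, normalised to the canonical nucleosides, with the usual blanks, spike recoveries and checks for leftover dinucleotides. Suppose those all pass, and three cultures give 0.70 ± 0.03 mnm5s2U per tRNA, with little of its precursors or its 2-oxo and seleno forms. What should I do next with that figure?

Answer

Putting 0.70 into a decoding model also makes a claim about the other 30%, so ask what those molecules carry at position 34. Plain uridine would be invisible among the other uridines in your digest. However, thiolation and side-chain addition proceed largely independently. If the enzymes were simply falling behind, you should see plenty of s2U or mnm5U before much doubly unmodified tRNA appeared. You see little of either, which makes ordinary undermodification an awkward explanation.

Loss during preparation fits poorly too. Desulfuration should leave some 2-oxo product, incomplete digestion should leave dinucleotides, and degradation or ion suppression should spoil the spike recoveries. Contaminating RNA would dilute the figure, but it would take far more than a sound purity check could miss.

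Calibration is harder to exclude, because a spike made from the same stock as the curve cannot reveal a wrong stock concentration. Still, the commonest faults point the other way. A damp or impure mnm5s2U standard would inflate your result, as would saturated canonical signals. Canonical standards weaker than their labels could depress it, and agreement among three cultures would not expose that.

What remains most interesting is that MRM counts only the species you ask for. SelU makes the seleno form through an S-geranyl intermediate, and geranylated mnm5s2U is much heavier and far more strongly retained on C18. It could miss both your transition list and your gradient while every control passes. I would expect it to explain only part of such a large gap, but it shows that the remainder need not be unmodified, and it would decode differently.

I would hold the figure back from the model and run one independent measurement: digest the same purified tRNA with RNase T1 and examine the anticodon fragment by full-scan LC-MS, extending the gradient to high organic. That shows unmodified, mnm5s2U and unexpected forms directly. Your 0.70 may survive, but I think it unlikely that the remaining 30% is all plain uridine.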